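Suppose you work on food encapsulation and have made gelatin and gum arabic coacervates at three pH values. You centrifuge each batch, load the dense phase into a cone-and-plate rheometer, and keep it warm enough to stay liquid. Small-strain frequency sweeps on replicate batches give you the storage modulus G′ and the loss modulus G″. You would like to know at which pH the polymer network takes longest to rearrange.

Most people would find where the curves meet and invert that angular frequency, but that number may describe the wrong motion. Coacervates often relax in two ways, attributed to quick changes in chain shape and slower network rearrangement. Once the quick process supplies more than about a quarter as much viscosity as the slow one, even a single tidy crossing mostly reports the quick one. Your answer could be tenfold too short at one pH and nearly right at the next.

So fit both curves together to two Maxwell components, with ω in rad/s and shared, nonnegative viscosities and times:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Order your samples by the longer time, τ₁, keeping a single component wherever that fits equally well. Bootstrap over batches to see which differences exceed the uncertainty, and make sure your sweep extends below 1/τ₁. Finally, watch the temperature, because gelatin that has set may have no single rearrangement time.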